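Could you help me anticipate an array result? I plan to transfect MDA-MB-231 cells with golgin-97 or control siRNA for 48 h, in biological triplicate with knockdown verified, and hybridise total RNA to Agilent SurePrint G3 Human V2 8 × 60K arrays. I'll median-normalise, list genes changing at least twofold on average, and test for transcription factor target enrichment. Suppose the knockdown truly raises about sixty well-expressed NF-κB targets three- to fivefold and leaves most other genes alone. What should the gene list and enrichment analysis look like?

Let's imagine we got a misleading list even though the knockdown and array quality checks looked fine, and work backwards. The last step that could fool us is the twofold cutoff, applied across tens of thousands of probes. For well-expressed genes, a rough scatter of 0.25 log2 units per array gives a standard error of about 0.2 for the difference between triplicate means. Twofold is five standard errors away, so almost none cross by chance. Our true targets sit at 1.6 to 2.3 log2 units, comfortably above the cutoff even with some compression.

Probes near background are noisier and could contribute tens of false entries, or a few hundred if left unfiltered. Would that hide the enrichment? Suppose, roughly, that 300 of 15,000 expressed genes are annotated NF-κB targets. A list of 300 random genes would contain about six. Even if the database recognised only half of our sixty, we would have about five times that number. Noise could lengthen the list, but it has no reason to favour NF-κB targets.

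One step further back, median normalisation could mislead us if much of the transcriptome shifted together. Sixty genes among tens of thousands of probes will barely move the median, so that concern falls away.

We should therefore see most or all of the sixty targets, up about three- to fivefold or slightly less, plus some weak, inconsistent entries in both directions. NF-κB or RELA should rank at or near the top of the enrichment analysis, with strong significance. Related factors, such as REL or AP-1, may also appear because their target sets overlap. For the cleanest result, we keep probes detected in at least one condition, collapse them to genes, and use the expressed genes as our background.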